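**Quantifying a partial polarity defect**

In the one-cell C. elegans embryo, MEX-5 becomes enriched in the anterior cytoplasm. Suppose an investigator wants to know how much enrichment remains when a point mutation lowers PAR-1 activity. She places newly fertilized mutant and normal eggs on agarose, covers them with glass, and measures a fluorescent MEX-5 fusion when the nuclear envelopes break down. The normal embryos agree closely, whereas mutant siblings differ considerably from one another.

Some of that variation may come from the mount. Compression during polarity establishment can disturb weak mutants while sparing normal embryos, so matched handling offers no protection. Allow polarization to happen in the uterus. Stage each zygote immediately after covering it, and in every genotype accept only those already at maternal pronuclear migration or later. The mere presence of two pronuclei does not qualify an embryo, and neither does maturing on the slide. This precaution derives from one par-1 mutant, so test other alleles by comparing early and late mounts at the same measurement stage.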